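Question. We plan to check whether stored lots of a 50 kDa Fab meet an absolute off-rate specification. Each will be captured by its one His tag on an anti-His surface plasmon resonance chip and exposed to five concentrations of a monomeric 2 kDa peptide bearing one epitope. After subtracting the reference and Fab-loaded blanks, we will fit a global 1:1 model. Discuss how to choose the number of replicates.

Model answer. Avidity is the customary worry, but a one-site Fab and a one-epitope peptide cannot form a bridge.

More important is that the measured layer hangs by one reversible link while new liquid passes over it. A hold that suffices during preparation may fail during treatment, and every replicate then shares the error. For instance, perfusion detaches some membrane bulges from antibiotic-treated bacteria. These persist, which probably inflates lifetimes, however many cells are timed.

Here the Fab is what comes away, and antigen binding itself appears to prompt the extra loss. A flow-only control helps with bacteria, but these blanks lack the apparent trigger. Since the Fab outweighs the peptide 25-fold, slight release can drag the curve below baseline. Forcing decay to zero should exaggerate kd, so a sound lot could fail reproducibly.

Settle the analysis in a pilot before choosing a number. Inspect for downturns or negative tails that deepen with concentration, and exclude binding to the reference. If they remain, replace the global fit. Fit association only as far as its plateau, and fit dissociation separately to R = A × exp(−kd × t) + offset, allowing a negative offset. This may leave some bias, so confirm that kd does not climb with concentration, then base the replicate number on the scatter of these estimates.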